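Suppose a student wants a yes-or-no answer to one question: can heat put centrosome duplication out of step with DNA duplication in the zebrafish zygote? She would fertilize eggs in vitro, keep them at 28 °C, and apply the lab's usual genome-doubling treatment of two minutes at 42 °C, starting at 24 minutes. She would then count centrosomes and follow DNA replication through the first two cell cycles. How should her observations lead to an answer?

Each normal cycle copies DNA once and centrosomes once, so the two advance together. If heat uncouples them, shocked embryos will show a mismatch that unshocked siblings lack.

Had she needed healthy embryos, her yield would be eggs treated × fraction selected × fraction of those developing normally. The last term peaks with a shock at 18 minutes, which would justify testing whether the whole product rises too. Her answer contains no such term, and uncoupling occurs at 12, 18 and 24 minutes alike. She should shock at 24 as planned and compare the counts with controls.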